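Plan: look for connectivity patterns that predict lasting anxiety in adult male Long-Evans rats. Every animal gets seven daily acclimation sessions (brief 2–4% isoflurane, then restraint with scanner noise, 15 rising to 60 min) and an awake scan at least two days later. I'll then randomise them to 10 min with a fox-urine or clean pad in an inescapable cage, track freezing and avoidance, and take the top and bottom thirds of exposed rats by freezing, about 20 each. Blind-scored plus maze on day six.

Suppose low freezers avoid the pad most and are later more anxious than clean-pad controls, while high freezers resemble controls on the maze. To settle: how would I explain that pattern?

My first thought is that freezing is only one way of responding to threat. A rat that keeps retreating from an inescapable odour can score low on freezing while being strongly affected, and the greater avoidance argues against low freezers simply failing to notice the urine.

Could tracking manufacture the pattern? A rat frozen near the pad cannot move away, so freezing and avoidance are partly coupled. That could inflate their association during exposure, but it cannot produce a maze difference six days later.

Could I just be sorting rats that were already anxious? Pure sorting should leave the whole exposed group averaging the same as controls, with anxious low freezers balanced by calmer animals elsewhere. High freezers resembling controls argues against that, although I would include the middle third to check the overall exposure effect.

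I also wonder about the week of restraint, noise and isoflurane, which could sensitise rats to later stress. Controls receive it too, so it cannot by itself explain the difference from controls. It could influence who proves vulnerable, which limits generalisation to previously unstressed rats.

I would explain the pattern as different coping styles with different outcomes. Low freezers respond with active avoidance and are vulnerable to lasting anxiety-like behaviour, while high freezers respond passively and show no detectable lasting maze effect. Freezing therefore marks response style here, and a low score does not mean resilience. I would test pre-exposure connectivity against both freezing and maze outcome, without claiming that freezing itself protects the animal.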